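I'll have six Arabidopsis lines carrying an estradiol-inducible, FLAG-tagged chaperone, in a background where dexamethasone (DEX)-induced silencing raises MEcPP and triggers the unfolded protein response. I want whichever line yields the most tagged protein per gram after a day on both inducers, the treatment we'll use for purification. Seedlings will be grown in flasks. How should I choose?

Best answer: Most people would worry that stress raises the native chaperone too, but your FLAG tag lets you detect only the introduced one.

A subtler issue is that an inducer has effects of its own, which can be mistaken for those of the protein it induces. Estradiol can dampen MEcPP-triggered stress markers even in the parental line, with silencing and MEcPP unchanged. If you were asking whether the chaperone relieves stress, you would need that parent on both inducers before any unstressed baseline.

The dampening may well happen in your flasks. However, you are attributing nothing to the chaperone, and whatever estradiol does is part of the conditions in which you want the best yield.

Just grow the six lines side by side in replicate flasks and apply your purification treatment. Extract equal fresh weights, run an anti-FLAG blot within its linear range, and keep the line with the strongest full-length band.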